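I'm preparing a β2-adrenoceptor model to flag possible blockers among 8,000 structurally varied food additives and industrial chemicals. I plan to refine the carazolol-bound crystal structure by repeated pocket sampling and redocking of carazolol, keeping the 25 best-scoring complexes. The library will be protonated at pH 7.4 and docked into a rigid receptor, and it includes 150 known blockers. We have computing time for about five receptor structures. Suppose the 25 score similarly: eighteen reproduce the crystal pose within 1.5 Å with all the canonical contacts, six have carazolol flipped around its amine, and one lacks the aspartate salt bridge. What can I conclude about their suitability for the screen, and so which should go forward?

The eighteen complexes that reproduce the crystal pose look like the obvious candidates, so consider what they have demonstrated. Each pocket was adjusted around carazolol and then judged on how it held carazolol. In the screen, that ligand is removed, and the frozen pocket must rank other blockers above thousands of unrelated chemicals.

Those are different tasks. Side chains packed closely around carazolol may exclude a blocker with another ring system. Conversely, a flipped ligand can leave behind a perfectly useful pocket. Even the missing salt bridge counts against the receptor only if the aspartate itself is badly placed. Your three groups describe ligand poses, and may say little about the empty structures you will actually use.

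Some other worries can be put aside. The inactive crystal conformation suits a search for blockers, and protonation at pH 7.4 should give typical blockers their charged amine. Rigid docking is a reasonable economy, although it makes the choice of pocket matter more. Similar scores cannot settle that choice, because all 25 were selected for scoring well with the same molecule.

So far, then, you know that eighteen accommodate carazolol correctly, but not which discriminate best. Your 150 known blockers let you measure that directly. The comparison needs care, because if blockers are mostly larger cations and the background is mostly small neutral compounds, almost any pocket could succeed on size and charge alone.

Can you afford the measurement? Five full screens amount to 40,000 dockings. Fifty varied blockers and 250 presumed nonbinders, docked into all 25 models and the unrefined crystal structure, take 7,800, roughly the cost of one screen.

I would spend that share on the pilot and take forward the four structures that together recover the most blockers near the top of the ranking, whatever their carazolol pose. Match the presumed nonbinders to the blockers for size, charge and lipophilicity, and reserve the other hundred blockers to judge the final ensemble. I am fairly confident this will choose better than pose fidelity would, though I cannot predict which models will win, and some may well come from the flipped six.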